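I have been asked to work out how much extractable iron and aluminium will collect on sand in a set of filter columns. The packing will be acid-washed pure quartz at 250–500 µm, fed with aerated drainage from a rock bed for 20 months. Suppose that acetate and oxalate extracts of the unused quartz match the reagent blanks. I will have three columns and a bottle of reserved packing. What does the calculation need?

The usual approach is final yield minus unreacted yield, and its flaw is the assumption that the starting grains contribute equally at both dates. Crushed basalt, rhyolite, granite and schist of this size break that assumption. They give larger extracts before 20 months of leaching than afterwards, so the subtraction can return a negative amount of new material.

For that to happen, though, the grains need an extractable pool to lose. My quartz starts at the level of the blanks. Its contribution has nowhere to fall, and any gain clearly above the blanks has accumulated during the run. I see no need for a second set of leached columns to track the baseline.

These are my steps.

1. I will collect and mix the sand from each column, and take triplicate portions along with triplicates of the reserved quartz. Separate portions will give the moisture correction.
2. I will use one workable recipe throughout, starting by shaking 1 g in 40 mL of 0.2 M ammonium acetate at pH 4.5 for 60 minutes at room temperature.
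3. I will centrifuge at 4700 rpm for 20 minutes and filter the liquid at 0.45 µm.
4. I will shake the pellet in 40 mL of 0.2 M ammonium oxalate at pH 3.0 for 2 hours at room temperature, then centrifuge and filter as before.
5. I will measure both metals, deduct the reagent blanks, and multiply each concentration by extract volume over dry mass.
6. I will subtract the unused quartz value, effectively zero, and calculate the mean and spread across the three columns.

Naming a particular mineral would take separate evidence, such as a look at the coatings, but I have only been asked for extractable metal. I will use ordinary subtraction and report the gains in acetate-extractable and oxalate-extractable iron and aluminium.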